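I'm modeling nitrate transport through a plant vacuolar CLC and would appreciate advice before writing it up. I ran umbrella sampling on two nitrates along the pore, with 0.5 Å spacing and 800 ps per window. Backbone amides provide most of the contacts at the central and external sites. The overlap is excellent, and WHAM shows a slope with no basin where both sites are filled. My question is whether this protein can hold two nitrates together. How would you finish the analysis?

Writing this up now could dismiss a stable two-nitrate state. A side chain pointing away from the pore can still reorient its coordinating amide. If it seldom flips, short windows contain unequilibrated rotamer mixtures that can wipe out a basin, however good the overlap.

I would first inspect the torsions of all site-lining residues in each window. Pay attention to χ1 of the phenylalanine corresponding to F357 in CLC-ec1, although its role may not carry over to your protein. If all these torsions flip many times per window, keep your present map.

Otherwise, put your computing time into one complete grid per rotamer. Use an identical dihedral restraint across each grid, only as firm as needed to block flips, and give each grid its own WHAM analysis.

Follow that with torsional profiles for the empty pore, each single occupancy and the pair. Try 10° spacing at 20 kcal/mol/rad², starting from each rotamer to test convergence. Any rotamer that stabilizes the pair should become more favorable with both nitrates present. In the paper, identify each map's rotamer and avoid comparing their absolute heights.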